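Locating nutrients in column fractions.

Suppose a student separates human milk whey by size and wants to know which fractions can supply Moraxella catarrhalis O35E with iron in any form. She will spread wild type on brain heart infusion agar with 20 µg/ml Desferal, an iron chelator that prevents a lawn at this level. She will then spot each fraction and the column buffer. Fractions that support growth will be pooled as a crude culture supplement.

A hasty report might label every positive fraction "taken up through a receptor", which growth on a clear plate does not establish. On this agar at 20 µg/ml, O35E grows normally on purified human transferrin even without the transferrin receptor, TbpA. Anyone assigning growth to that receptor must raise the chelator until a mutant lacking it fails while wild type flourishes.

The student is making no such assignment. She wants a supplement, and iron in any usable form serves her purpose. Protein-bound iron, loosely attached iron and small iron complexes would all be legitimate positives. She therefore has no unwanted uptake route to suppress, and the ordinary spot assay answers her question.

She should incubate the plates overnight at 37°C with 5% CO2 and compare each fraction with its surroundings. The clear background shows that the medium alone is insufficient, and an empty buffer spot excludes the column buffer as the source. She should keep the planned concentration, record the positive fractions as supporting growth, and pool them.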